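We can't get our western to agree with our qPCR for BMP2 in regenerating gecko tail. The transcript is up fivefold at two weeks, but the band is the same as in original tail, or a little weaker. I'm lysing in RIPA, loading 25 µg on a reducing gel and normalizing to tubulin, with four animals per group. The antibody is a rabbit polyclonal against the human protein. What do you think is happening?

My first suspicion is that the band isn't BMP2. The protein is scarce, and a polyclonal against the human version can easily recognize something else in gecko. Check the size: reduced mature BMP2 runs at roughly 15 to 20 kDa and the precursor at about 45 to 60 kDa.

I'd consider these causes, in order:

1. The band is nonspecific. Compare the immunogen with the gecko sequence, and run 10 to 50 ng of recombinant BMP2 plus a secondary-only blot. Human protein only shows that the blot works, so the better test is cells expressing gecko BMP2 alongside empty vector. If that fails, choose an antibody against the conserved mature region.

2. You're measuring only part of the pool. Precursor can stay flat while secretion rises, and mature BMP2 binds matrix that RIPA leaves behind. Heat the pellet in reducing sample buffer with 2 to 4% SDS and run it beside the supernatant. Use a 4 to 20% gel and 0.2 µm PVDF to retain the small form, and enrich lysate on heparin beads if it's faint.

3. The normalization is misleading. Original tail is largely muscle, fat and bone, while a regenerate may contain much more tubulin per microgram, hiding a rise. Normalize to a total protein stain. Check the raw reference Cq values too, since a shift of 2.3 cycles could produce your entire fivefold change.

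4. The difference is real. Secreted BMP2 can be taken up and degraded quickly, so extra transcript needn't mean accumulated protein.

The quickest next experiment is one gel with supernatant and pellet from both tissues, the recombinant control and a total protein stain. More animals won't help yet.

If the antibody remains doubtful, use in situ hybridization to locate the transcript and phospho-Smad1/5/9 staining to assess signaling. The latter reports BMP activity generally, but its epitope is highly conserved. Add phosphatase inhibitors to your next lysates so you can blot for it too.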